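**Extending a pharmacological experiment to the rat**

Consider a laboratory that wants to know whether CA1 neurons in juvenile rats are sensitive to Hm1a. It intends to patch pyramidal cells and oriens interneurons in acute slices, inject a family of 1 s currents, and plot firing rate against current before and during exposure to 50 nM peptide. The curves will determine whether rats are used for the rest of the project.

Each point on such a curve comes from driving the soma continuously and totalling its spikes. In juvenile mouse CA1, this total changes little under Hm1a, although a fixed synaptic input fires both oriens interneurons and wild-type pyramidal cells more reliably. Threshold drops a few millivolts, presumably rescuing inputs that previously fell just short. Rat neurons may behave similarly.

A pilot should therefore interleave three stimuli in each cell: the planned steps, 10 ms somatic pulses, and Schaffer collateral shocks. Hold cells at −60 mV with no more than ±50 pA, and omit synaptic blockers. Adjust the pulses and shocks until each succeeds on about half the trials, then leave their strengths untouched during drug application. Readjusting them would erase the probability change being sought.

Separately, give brief pulses at rheobase and read threshold where the upstroke reaches 10 mV/ms. Monitor the fiber volley and field EPSP, since some of any probability gain could arise outside the patched neuron.

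Compare group changes with time-matched vehicle recordings, and adopt for the rat project the simplest assay that distinguishes the two treatments.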